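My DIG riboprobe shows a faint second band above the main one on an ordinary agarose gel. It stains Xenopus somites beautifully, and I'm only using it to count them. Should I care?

No, carry on using it. RNA folds on a non-denaturing gel, so a faint upper band is usually another conformation of the same probe, or a little leftover template. Neither matters for counting somites when the staining is crisp.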